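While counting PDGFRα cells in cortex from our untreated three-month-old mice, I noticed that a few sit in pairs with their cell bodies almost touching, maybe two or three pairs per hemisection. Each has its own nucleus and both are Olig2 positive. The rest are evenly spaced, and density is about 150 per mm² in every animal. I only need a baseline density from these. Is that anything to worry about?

No, that's normal. Those pairs are almost certainly sister cells from a recent division. OPCs keep dividing in adult cortex, and the two daughters sit side by side for a few days before moving apart into their own territories. Two or three pairs per hemisection is unremarkable at three months, and an evenly spaced population of about 150 per mm², consistent between animals, is a plausible healthy baseline.

Carry on counting, with a few rules to keep the number reproducible:

- Count each pair as two cells, since each has its own Olig2-positive nucleus. If two overlap, step through the focal planes, because a maximum projection can merge them.
- Use the same border rule throughout, such as including nuclei that touch the top and left edges and excluding those that touch the bottom and right.
- Average three or four matched sections per mouse, and treat the mouse as your n.
- Report section thickness or imaged depth with the density, because cells per mm² depends on it, and keep it the same for any later comparison groups.

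You don't need Ki67, EdU or any other extra staining for a baseline density. The pairs are such a small fraction of the total that they barely affect the figure, so the counts you already have are fine to use.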